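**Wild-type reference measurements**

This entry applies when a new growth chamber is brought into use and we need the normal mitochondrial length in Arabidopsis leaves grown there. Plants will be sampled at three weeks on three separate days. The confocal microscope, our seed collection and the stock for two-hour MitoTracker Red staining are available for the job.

1. **Use unstained SHMT-roGFP2 reporter plants.** Our two-hour dye soak makes mitochondria in cut leaves measure longer than in unstained reporter leaves, so it cannot supply a normal value.
2. **Never park leaves in buffer.** Submersion, rather than dye, is a possible cause.
3. **Mount and image each leaf in under four minutes.** This keeps the tissue close to its condition on the plant.
4. **Exclude stained measurements, however well the days agree.** A shared procedure repeats its bias. Calculate the chamber's reference from fresh reporter leaves alone.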